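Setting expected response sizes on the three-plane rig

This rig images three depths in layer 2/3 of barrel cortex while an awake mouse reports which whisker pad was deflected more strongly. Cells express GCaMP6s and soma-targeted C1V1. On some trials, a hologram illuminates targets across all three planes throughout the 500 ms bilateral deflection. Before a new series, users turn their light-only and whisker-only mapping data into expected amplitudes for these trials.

Enter the full sum of the light response, P, and whisker response, S, for well-driven, contralateral-preferring targets, and about 0.1 ΔF/F less than that sum for untuned or ipsilateral-preferring targets.

1. Classify cells on separate mapping trials, so that selection noise does not bias the amplitudes. Use the area under the ROC curve (AUC) between sides for preference, and 2 × AUC − 1 against blanks for responsiveness.
2. Average P and S within each class. Touch recruits inhibition, but the net loss falls on cells it drives poorly. A shared discount would underestimate driven cells, and plain addition would overestimate the rest.
3. Keep classes separate within every hologram, because even targets picked for tuning are often mostly untuned.
4. Interleave light, whisker, combined and blank trials in a pilot. With combined response C, calculate the shortfall D = P + S − C. The starting value rests on limited evidence and may shift with power or timing.
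5. Plot D against responsiveness. It should approach zero in the best-driven cells, which checks the rule on this rig.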